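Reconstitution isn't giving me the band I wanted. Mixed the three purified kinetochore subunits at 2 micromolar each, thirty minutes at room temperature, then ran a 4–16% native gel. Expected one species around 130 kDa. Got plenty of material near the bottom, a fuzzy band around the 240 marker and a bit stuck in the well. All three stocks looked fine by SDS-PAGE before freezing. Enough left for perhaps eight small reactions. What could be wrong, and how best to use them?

My best bet is incomplete assembly or dissociation during the run, leaving free subunits at the bottom. The fuzzy 240 band could well be your complex, since native migration depends on charge and shape, and kinetochore proteins are often elongated or partly disordered. It could also be one subunit self-associating. A disordered subunit can both slow a complex and form its own oligomers, but this varies with the protein and gel system, so check with the single-subunit lanes below. Material in the well suggests some aggregation, perhaps from freezing, which your earlier SDS-PAGE couldn't assess.

Before spending any reactions, cut out the 240 band, if you still have a usable gel, and run it on SDS-PAGE with silver staining. Finding all three subunits would support assembly, though one could be comigrating as a separate oligomer. Also spin the stocks cold at about 20,000 g for ten minutes and remeasure their concentrations, since losses skew the ratio.

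Then use four reactions on one cold gel: each subunit alone and the full mixture. A 240 band in a single-subunit lane points to self-association, especially as part of a ladder, while one unique to the mixture indicates binding. Use a fifth on that gel for the mixture at 5 to 10 micromolar, if stocks allow, incubated for an hour on ice.

Save the remaining material for analytical size exclusion under the better condition, checking fractions for coelution. That avoids dissociation caused by electrophoresis, and inline light scattering would give the mass. If one stock largely pellets, remake it or coexpress it with its partners.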